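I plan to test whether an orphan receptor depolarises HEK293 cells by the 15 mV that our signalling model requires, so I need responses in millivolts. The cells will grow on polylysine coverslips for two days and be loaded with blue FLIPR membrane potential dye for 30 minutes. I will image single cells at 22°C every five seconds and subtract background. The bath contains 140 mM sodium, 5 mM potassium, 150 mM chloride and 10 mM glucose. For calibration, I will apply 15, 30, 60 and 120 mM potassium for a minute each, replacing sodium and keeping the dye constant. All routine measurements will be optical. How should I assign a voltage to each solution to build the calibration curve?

Can I just assign each solution its potassium Nernst potential? Assuming 140 mM inside, the bath at 22°C gives 58.5 × log10(5/140), or about −85 mV. HEK293 cells usually rest far more positive, often between −20 and −50 mV, because their modest potassium conductance competes with chloride and cation leaks. The true steps would probably be much smaller than calculated, so my curve could inflate a small response into the required 15 mV.

Would the Goldman equation rescue it? Only if I knew the permeability ratios and internal chloride, and none is given. Borrowed values would set the very scale I am trying to measure. Replacing sodium also changes any sodium leak current.

Could valinomycin force potassium to dominate? It might, but its positively charged potassium complex can associate with anionic dyes and alter fluorescence independently of voltage. I would be exchanging one untested assumption for another.

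Does anything else in the procedure disturb the cells? Substitution preserves osmolarity, although high potassium at constant chloride may cause some swelling, which short exposures limit. A minute should suffice for a dye responding over seconds. Polylysine and temperature are common to calibration and experiment. The lipophilic dye could itself affect conductances, so the relevant voltages are those of loaded cells.

Must the calibration be optical because the routine measurements are? It need not, since one set of electrical recordings can anchor later imaging.

I would therefore assign each solution, including the 5 mM baseline, its mean measured voltage from a one-off current-clamp series in roughly ten dye-loaded, receptor-expressing cells under the same culture conditions and timing. I would take two precautions: use gramicidin perforated patches with tight seals to preserve internal chloride, and image simultaneously to confirm that the steps bracket the receptor's signal. I am confident the voltage range will be narrower than Nernst predicts, but cannot say by how much, and would treat a response within calibration error of 15 mV as unresolved.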